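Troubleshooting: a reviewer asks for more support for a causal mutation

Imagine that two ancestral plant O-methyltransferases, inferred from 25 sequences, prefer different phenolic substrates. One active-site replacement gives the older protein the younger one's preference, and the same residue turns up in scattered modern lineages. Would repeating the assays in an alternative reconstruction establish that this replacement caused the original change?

Assays reveal what a replacement can do, but not when it arose. In plant salicylic acid methyltransferases, an effective replacement drops off the shift's branch with denser sampling, although both reconstructions show the shift, possibly because sparse sampling merges independent gains. Your enzymes may share this risk, and further assays cannot exclude it.

Add every available homolog, repeat the same reconstruction, and inspect the site at both ancestors. If the replacement keeps its branch and a single origin, including under another tree or model, call it a likely cause. Otherwise, claim only sufficiency.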